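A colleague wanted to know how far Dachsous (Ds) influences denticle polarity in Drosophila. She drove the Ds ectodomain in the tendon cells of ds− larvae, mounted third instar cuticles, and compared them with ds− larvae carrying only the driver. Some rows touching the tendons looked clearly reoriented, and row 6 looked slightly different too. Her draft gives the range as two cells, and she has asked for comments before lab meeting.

The claim needs two more genotypes. Distant rows can shift even in larvae lacking Fat (Ft), where Ds–Ft bridges cannot form, so your comparison can make a one-cell range look like two.

Drive the same construct in ft− larvae, and raise ft− larvae with the driver alone, matching genetic backgrounds. That second baseline matters because the two mutants already differ, especially in rows 2–4.

Score blind, starting with at least five larvae per genotype. For each row in each larva, calculate (anterior − posterior)/(all denticles, including sideways ones). Then estimate this quantity, with a confidence interval across larvae:

(ds− with construct − ds− baseline) − (ft− with construct − ft− baseline).

Claim two cells only if row 6 retains a shift toward the tendon and row 5 also responds. Confirm that adjacent rows in the ft− control are not clearly repolarised. If row 6 changes regardless of row 5's polarity, that argues against relay.

Should only the neighbours pass, write "no detectable propagation". Weak relay could escape a small sample, and the subtraction assumes similar nonspecific effects in both mutants.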